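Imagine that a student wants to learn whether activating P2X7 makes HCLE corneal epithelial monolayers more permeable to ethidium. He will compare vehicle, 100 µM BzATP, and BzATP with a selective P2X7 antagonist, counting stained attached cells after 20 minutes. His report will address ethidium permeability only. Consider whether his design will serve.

**Question 1. When does counting ethidium-positive cells lead to an unsupported conclusion?**

It does so when the count alone is offered as evidence of the canonical large pore. HCLE monolayers and pore-forming fibroblasts finish with similar ethidium-positive fractions, although the epithelial cells begin later and, while attached, take up no detectable TO-PRO-3. Anyone claiming that pore needs to test this larger dye too and compare onset.

**Question 2. Does that difficulty affect this student?**

No. His question concerns permeability to ethidium, which is the very molecule he is measuring. He makes no statement about pore size, so his answer would stand whether or not TO-PRO-3 could enter. The vehicle wells supply his baseline, and the antagonist wells test whether the receptor is responsible.

**Question 3. How should he carry out and interpret the experiment?**

He should run the three conditions as designed, using ethidium alone. If BzATP raises the positive fraction above vehicle and the antagonist reduces that rise, he should conclude that P2X7 activation increases ethidium permeability in these monolayers.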